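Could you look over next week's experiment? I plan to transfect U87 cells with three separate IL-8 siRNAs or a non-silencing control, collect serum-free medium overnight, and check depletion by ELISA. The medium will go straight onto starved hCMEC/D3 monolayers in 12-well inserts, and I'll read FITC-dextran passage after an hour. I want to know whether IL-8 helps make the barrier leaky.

Add a second set of inserts at 1:20. U87 medium is so potent that a good knockdown may look ineffective at full strength, whereas at 1:20, silencing IL-8 reduces the leak.

Collect from equal cell numbers. Split every medium, including the control, leaving one portion neat and mixing the other with 19 volumes of serum-free medium. Run both sets together beside a serum-free baseline. Compare each knockdown with the control of the same strength, and report both comparisons. If the siRNAs lower dextran passage only at 1:20, keep pursuing IL-8 and work at that dilution.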